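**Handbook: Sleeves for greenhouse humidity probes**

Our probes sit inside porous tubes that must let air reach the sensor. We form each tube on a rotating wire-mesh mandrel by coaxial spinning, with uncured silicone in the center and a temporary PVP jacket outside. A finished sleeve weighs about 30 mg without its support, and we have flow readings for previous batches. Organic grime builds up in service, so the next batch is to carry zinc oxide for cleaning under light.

Most people would first blend the oxide into the jacket solution. That can seal the tube, because fibers that look perfect on the mandrel may merge into a skin after curing and washing, with only around 1 wt% ZnO left behind. Use this order instead.

1. Spin with an oxide-free jacket onto the mandrel at 100 °C and keep it at that temperature for 24 hours. The silicone then sets before touching any particles, which matters most.
2. Wash in three changes of ethanol to uncover the silicone.
3. Immerse the mounted sleeve in 15 mL of isopropanol holding 0.2 mg/mL ZnO. This offers 3 mg, or 10% of its mass, well below the roughly 20% at which clumping becomes likely.
4. Anchor the particles with 365 nm light at 5 mW/cm², ensuring every side gets two hours. Rinse off loose powder and dry.
5. Compare flow with several plain sleeves and inspect for merged fibers, since even a sealed tube can clean itself well. The recipe rests on one material system, so verify it on your first tubes before fitting probes.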